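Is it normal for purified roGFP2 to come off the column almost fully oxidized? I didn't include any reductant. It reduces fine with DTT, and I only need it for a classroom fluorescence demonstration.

Yes, that's normal. Air oxidizes roGFP2's two engineered cysteines during purification, and its response to DTT shows that yours works. For the demonstration:

1. Split it into two tubes at pH 7 to 8, concentrated enough to glow visibly.
2. Add fresh DTT to 10 mM in one and the same volume of buffer to the other, then allow 10 to 15 minutes.
3. View them under blue light through an orange filter, where the reduced tube should be brighter. Under 405 nm light, the oxidized one should be brighter.

Rehearse with the actual lamps and dim the room, as the blue light contrast is usually easier to see. Keep the stock cold and dark, and have a previously reduced tube ready in case time runs short.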